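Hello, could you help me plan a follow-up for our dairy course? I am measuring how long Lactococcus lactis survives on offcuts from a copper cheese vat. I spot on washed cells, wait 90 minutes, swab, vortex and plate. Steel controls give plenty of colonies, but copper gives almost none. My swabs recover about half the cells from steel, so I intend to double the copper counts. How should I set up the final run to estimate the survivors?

Add direct contact sampling before you settle on a number, and drop the doubling. Your recovery factor describes cells on steel. Cells injured by copper appear to die during swabbing and vortexing, although they can recover if lifted straight onto gel. Contact counts can consequently be 100–1,000 times higher on copper, even when the techniques agree on steel.

1. Prepare replicate coupons in four groups: copper swabbed, copper pressed, steel swabbed and steel pressed. Sample each once at 90 minutes, matching area, medium and incubation. Include a light inoculum so pressed plates remain countable.
2. Plate the entire eluate. Report zeros as below detection, which makes the corresponding gap a minimum.
3. Calculate G = mean log10(contact count) − mean log10(swab count) for each metal. G(copper) − G(steel) estimates the extra discrepancy due to copper.
4. Report survival relative to steel separately for each technique.

Contact counts better answer your question about recoverable survivors. Revival is an inferred explanation and Lactococcus may behave differently, so let this run establish the size of the gap.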